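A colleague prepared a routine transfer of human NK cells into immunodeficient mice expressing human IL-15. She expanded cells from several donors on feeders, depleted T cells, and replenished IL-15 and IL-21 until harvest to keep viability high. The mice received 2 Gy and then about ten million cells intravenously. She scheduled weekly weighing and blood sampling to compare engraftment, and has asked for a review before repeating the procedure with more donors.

The main change is to stop all cytokines two to four days before transfer. Cells harvested during stimulation remain activated and can make irradiated recipients lose weight within 24–48 hours. Weekly weighing may miss this entirely, since it is often transient. With certain donors, however, it is severe, and losing those animals biases the comparison. T-cell depletion is aimed at graft-versus-host disease, a later problem.

For the repeat, she should proceed as follows.

1. Raise first-cycle cultures with cells to spare. Thawed, re-expanded cultures engraft more poorly, and resting may lower the yield.
2. Reduce the radiation, which compounds the weight loss. Suitable starting doses are 1.5 Gy for NSG-IL-15 and 0.9 Gy for the more sensitive NOG-IL-15, subject to confirmation on her machine. For a day 14 transfer, irradiate on day 10.
3. Wash on day 12 and replate with no cytokines at all, giving each donor the same interval. Two days has the best support. Keeping IL-15 as a compromise is not known to work, and complete withdrawal need not cost engraftment.
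4. Base the injection on viable numbers at harvest. Use an unrested aliquot to verify that CD69 has dropped without loss of CD16, NKp46, NKG2D or CD38.
5. Weigh before irradiating, when injecting and then daily, reviewing the first two days donor by donor.
6. Continue weekly blood counts of human CD45-positive, CD56-positive cells. A peak around days 7–14 and roughly a month of persistence are typical, although peak height varies enormously among donors.

This advice rests on little evidence, and not every laboratory finds the same benefit. She should try each donor on a small scale first, with an irradiation-only group to expose radiation toxicity. Weight should hold and plasma human interferon-gamma should be undetectable, although that cytokine is not a proven cause of the reaction. Remaining cell-related loss calls for a rest nearer four days, if viability allows. Homing questions require an unrested comparator, and hosts lacking human IL-15 need separate validation.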